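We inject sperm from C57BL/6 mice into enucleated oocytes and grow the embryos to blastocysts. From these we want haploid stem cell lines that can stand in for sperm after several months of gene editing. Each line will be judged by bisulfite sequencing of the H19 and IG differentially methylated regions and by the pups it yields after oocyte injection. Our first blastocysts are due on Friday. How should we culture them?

Use serum only for the outgrowth and first one or two passages, keeping feeders and a2i/LIF throughout (1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF).

The methylation you read is inherited from sperm and must be copied at every division. In serum, even with a2i, it gradually erodes, so serum exposure should be brief. Yet outgrowths started without serum fail to passage, so exposure cannot be zero. Therefore, plate in DMEM with 15% fetal bovine serum, then move permanently to serum-free N2B27. Evidence covers few lines, so recheck both regions at late passage.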